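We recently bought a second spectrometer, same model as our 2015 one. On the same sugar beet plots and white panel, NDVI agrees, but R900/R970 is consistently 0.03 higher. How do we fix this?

Most likely the units differ near 970 nm and need correcting to one scale. The same model can come with different mirrors or gratings, so compare their build sheets. A silicon detector is weak there, so small stray light or dark signal errors, which the white panel doesn't cancel, may matter. NDVI uses stronger bands and barely notices. A wavelength calibration shift, especially in the older unit, is the next suspect.

First match the smoothing and correction settings, warm both up for 30 minutes, and repeat a few plots with fresh darks. If the gap remains, compare raw sunlit panel spectra at the 760 nm oxygen and 940 nm water vapor dips, or better, use an argon lamp. Displaced features mean you need a wavelength recalibration. If they align, measure both panel and canopy through an 850 nm longpass filter. If that shrinks the gap, stray light is responsible, and you can use the filter for this index or ask the manufacturer for a correction.

To calibrate out a stable difference, measure 20 to 30 plots, wet to dry, with both units simultaneously, matching height and field of view. Plot each pair's difference against its mean. If the gap is constant, subtracting 0.03 from the new unit preserves continuity with your archive, though the new one may be the more accurate. If it trends, use Deming regression, which allows for error in both units. Check the result on another day. Record the serial number and optics with every scan and repeat the comparison each season.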